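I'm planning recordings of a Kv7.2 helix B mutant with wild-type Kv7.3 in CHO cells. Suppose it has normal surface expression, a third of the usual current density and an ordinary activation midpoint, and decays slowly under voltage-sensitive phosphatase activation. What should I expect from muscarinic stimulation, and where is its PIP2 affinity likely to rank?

Your two tests probe the same process, so any bias in that process will appear in both. Optical muscle oxygen readings at two detector distances can likewise agree while both understate a change, probably because each samples the same fat.

Here both tests remove PIP2, and slow lipid exchange might blunt each. I'd expect weak muscarinic inhibition, inviting you to rank affinity high, although that small current hints at the opposite.

Kv7 mutants can resist both depletions yet need more PIP2. The examples are few, so test yours by measuring density at +40 mV with and without the kinase PIP5K, at constant channel DNA. Wild type should gain about 1.5-fold. If yours gains around fourfold and catches up, rank its apparent affinity lower, and list decay and recovery half-times as distinct kinetic traits.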